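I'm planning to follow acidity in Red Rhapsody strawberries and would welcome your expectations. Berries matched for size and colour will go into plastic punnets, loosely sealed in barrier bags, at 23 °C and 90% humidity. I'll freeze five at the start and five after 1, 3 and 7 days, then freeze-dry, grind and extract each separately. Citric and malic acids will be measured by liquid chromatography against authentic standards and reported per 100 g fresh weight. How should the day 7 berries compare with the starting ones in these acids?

Reporting per 100 g fresh weight means that water loss could concentrate the acids and hide a real decline. Uncovered strawberries can lose a great deal of weight in a week at 23 °C, but yours will be bagged at 90% humidity, with the air around them close to saturation. I would expect a loss of roughly a few percent, which would raise concentrations by about the same amount. That is too little to cancel the likely change in the acids.

The day 7 berries should contain less citric and malic acid than the starting ones. Strawberries respire rapidly at this temperature, and once picked they continue to consume organic acids with no further supply from the plant. As a rough estimate, expect the combined total to fall by 10 to 30%, from a starting level of around 0.7 to 1.1 g per 100 g. Citric acid should remain the dominant acid, while malic acid will probably lose the larger proportion of its starting amount.

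Day 1 will probably be indistinguishable from the start, and day 3 may show a modest fall. Individual berries vary even when matched for colour, so with five per time point, expect some overlap and the clearest difference at day 7. By then the fruit will be at or beyond the end of its shelf life, and should be darker and softer as well as less acidic.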